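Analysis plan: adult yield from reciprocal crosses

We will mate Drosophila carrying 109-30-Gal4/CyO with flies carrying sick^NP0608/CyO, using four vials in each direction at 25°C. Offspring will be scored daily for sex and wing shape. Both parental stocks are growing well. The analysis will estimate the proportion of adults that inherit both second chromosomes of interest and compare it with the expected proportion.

The expected straight-winged proportion will be set at about zero. The 109-30-Gal4 driver is inserted in *sickie* (*sick*) and fails to complement the lethal allele sick^NP0608, so both parents count as *sick* heterozygotes. The usual one third would require their doubly mutant offspring to be fully viable.

We will score one vial per direction before starting the rest. If all n adults are curly, we will report 3/n as the approximate 95% upper limit on the straight-winged frequency. The lethality was reported without counts, so rare survivors remain possible.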